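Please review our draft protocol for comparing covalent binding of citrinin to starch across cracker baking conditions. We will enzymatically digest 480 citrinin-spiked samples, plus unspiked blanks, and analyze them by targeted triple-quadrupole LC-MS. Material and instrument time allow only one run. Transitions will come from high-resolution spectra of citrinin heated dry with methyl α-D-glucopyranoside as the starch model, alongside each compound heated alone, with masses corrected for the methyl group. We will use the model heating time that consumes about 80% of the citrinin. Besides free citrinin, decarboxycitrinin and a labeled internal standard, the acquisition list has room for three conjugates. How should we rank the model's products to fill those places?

Ranking by peak intensity is tempting, but it works only if the model's products are the molecules that reach your detector from a cracker. Your compounds heated alone will exclude ordinary citrinin degradation and sugar pyrolysis products. The methyl glucoside is also a reasonable mimic of the bonding chemistry, since its anomeric position is blocked, as nearly all are in starch.

Heating introduces one bias. By 80% citrinin consumption, early conjugates may have given way to decarboxylated or dehydrated ones, so the strongest peaks could represent your harshest bakes and underreport binding in milder ones.

The larger difference comes next, because the crackers are digested and the model is not. Subtracting the methyl group predicts a conjugate carrying exactly one glucose. However, amylases and amyloglucosidase must fit the chain into their active sites, and a bulky substituent tends to protect neighboring bonds. Bound citrinin may therefore emerge on two, three or more glucose units, each adding 162 Da. Labile linkages may instead hydrolyze during incubation, returning the toxin to the free pool. I cannot tell which outcome dominates for citrinin, and digesting the methyl glucoside products would not settle it, because they have no chain to cut.

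The triple quadrupole then discards every precursor you have not listed. You could obtain 480 nearly empty conjugate traces despite substantial binding, with normal internal standard recovery and no spectra to revisit. Loss of free citrinin would not rescue the comparison, since degradation also causes it.

With only one run, that risk is too large to rank from this model alone. First heat a little starch with a high citrinin load under your mildest and harshest conditions, digest it exactly as planned, and examine it during the high-resolution work, using none of the 480 samples. Search for the model's conjugates and their longer glucose homologues, then give the three places to the strongest specific products actually present in those digests, covering both heating extremes.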